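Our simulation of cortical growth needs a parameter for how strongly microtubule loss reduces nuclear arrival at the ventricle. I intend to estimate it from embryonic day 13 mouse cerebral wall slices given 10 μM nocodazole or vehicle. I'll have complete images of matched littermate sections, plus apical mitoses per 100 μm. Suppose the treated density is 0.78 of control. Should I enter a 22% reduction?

Measure apical length before setting that parameter. At this dose, such slices lengthen apically about 1.2–1.3-fold, which alone cuts density by around a fifth. Your simulation could end up encoding a shape change as failed migration.

Because the outcome varies from lab to lab, use your own counted sections. Trace between matching landmarks and divide treated length by vehicle length. If it is longer, multiply treated density by that ratio for a serviceable one-axis correction. A ratio of 1.25 would turn 0.78 into about 0.98. In that case, enter no arrival defect on these counts alone.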